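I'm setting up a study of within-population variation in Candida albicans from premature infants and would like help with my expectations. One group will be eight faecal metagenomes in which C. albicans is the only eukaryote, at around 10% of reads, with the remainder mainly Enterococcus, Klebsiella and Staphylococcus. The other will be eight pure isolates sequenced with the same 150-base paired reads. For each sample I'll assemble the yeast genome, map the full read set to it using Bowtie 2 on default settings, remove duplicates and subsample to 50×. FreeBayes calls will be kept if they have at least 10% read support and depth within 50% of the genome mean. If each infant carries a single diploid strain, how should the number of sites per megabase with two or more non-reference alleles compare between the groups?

Let's draw one diploid strain. It has at most two alleles at each position, and our assembly normally contains one of them. A heterozygous site therefore gives one non-reference allele. To get two, we need an assembly error, collapsed repeats or incorrect reads.

Could the bacteria supply those reads? They outnumber the yeast about nine to one, but Bowtie 2's default end-to-end alignment needs a close match across the whole 150 bases, roughly 90% identity for high-quality reads. These bacteria are far too distant from Candida for that, even in nearly all conserved genes. Bacterial contigs wrongly included in the assembly could recruit reads, so we should screen for them, but they would also have to pass the depth filter and carry three alleles. That contribution should be negligible.

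What about sequencing errors and repeats? At 50×, each alternative allele needs about five reads, so random errors will almost never supply an extra one. Collapsed gene families can, but the depth filter removes many, and the remainder should affect both groups similarly, provided the 50× refers to mapped yeast coverage.

We should therefore expect similarly low counts in both groups, close to zero and roughly a few sites per megabase at most, against thousands of ordinary heterozygous sites per megabase. The bacterial background should not inflate the faecal counts appreciably. A clear, genome-wide excess would point towards additional strains.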